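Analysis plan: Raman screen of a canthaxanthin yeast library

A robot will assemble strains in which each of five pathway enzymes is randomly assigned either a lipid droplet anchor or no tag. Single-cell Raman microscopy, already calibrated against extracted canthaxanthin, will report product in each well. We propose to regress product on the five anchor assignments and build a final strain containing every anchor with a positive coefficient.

The library and the selection rule both need revising. Random assignment gives most strains several anchors, and anchored proteins appear to compete for a finite surface. Each coefficient would thus average over mostly crowded droplets. An excellent solitary anchor could look ordinary, and two favorable ones could be worse together.

Round one will contain the untagged parent and single-anchor strains. Priority goes to enzymes with the most hydrophobic substrates, beginning with the ketolase that acts on beta-carotene. For these enzymes, inward and cytosolic orientations will be separate factor levels. Enzymes with water-soluble substrates will face the cytosol only. Hits must pass localization imaging and a protease protection check.

Round two will pair those hits, with the leading single fusion on every plate. The primary contrast is mean log product for the pair minus that for the leading single, using independent cultures as replicates. Pairs scoring below zero will be blotted for loss of either protein.

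Reports on co-anchoring conflict, and some combinations cost nothing, so any pair reproducibly above zero will advance.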